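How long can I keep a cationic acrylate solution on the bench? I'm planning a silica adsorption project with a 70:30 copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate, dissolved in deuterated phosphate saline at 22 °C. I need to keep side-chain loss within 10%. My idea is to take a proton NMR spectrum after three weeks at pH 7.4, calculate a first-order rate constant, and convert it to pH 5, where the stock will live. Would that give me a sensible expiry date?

Your only measurement would be late and at a different pH from your stock, and both choices make the date too generous.

The pH conversion is the bigger error. Tenfold per pH unit promises 250-fold protection at pH 5, but this copolymer gets something on the order of tenfold. Nobody has established why. That conversion alone can make your date at least ten times too distant.

The three-week reading adds to the error because hydrolysis decelerates, probably as the new carboxylates repel hydroxide. At pH 7.4, expect to lose about a tenth of the side chains on the first day, yet less than half by three weeks. The average hides the stretch you care about.

Do keep the stock at pH 5, which is the more protective choice, and set its date this way.

1. Turn your allowance into a budget, B = −ln(1 − 0.10) = 0.105.

2. Dissolve a sample in your exact pH 5 formulation at 22 °C. Record its pH and spectrum straight away, several times in the first day, and daily for a week. If the pH wanders, use a stronger buffer and repeat.

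3. From each spectrum, calculate x, the released dimethylaminoethanol as a fraction of the released and still-bound groups together. Plot −ln(1 − x) against time.

4. Fit k1 before a breakpoint t1 near one day, and k2 afterward. Early losses at pH 5 are small, so k1 will be rough.

5. Take B/k1 as your conservative limit, and expect days, not months. If B is greater than k1·t1, you can credit the slow phase with t1 + (B − k1·t1)/k2.

6. Keep a fresh sample for the chosen time, recording pH and NMR at both ends.

NMR error is about two percentage points, so use that expiry if the pH holds and loss is below 8%. If loss is 8% or more, bring the date forward.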